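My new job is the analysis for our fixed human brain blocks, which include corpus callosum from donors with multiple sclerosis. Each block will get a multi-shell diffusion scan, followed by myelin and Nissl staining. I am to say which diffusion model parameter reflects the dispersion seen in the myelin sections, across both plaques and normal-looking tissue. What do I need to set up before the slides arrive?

My first instinct is to regress signal on myelin dispersion and look up the closest model prediction. But those slopes would include everything that changes alongside dispersion, and around plaques plenty changes.

In fixed, partly lesioned anterior white matter from macaques, at b = 7 and 10 ms/μm², that shortcut picks a trade of intra-axonal for extra-axonal signal with near certainty. Adjusting for the other stain metrics turns the answer into fibre dispersion. Whether human plaques behave likewise is open, so I will run both analyses.

First, I need both stains registered to the MRI, giving me four numbers per voxel: myelin density, myelin dispersion, Nissl density and Nissl dispersion.

Second comes the essential part. For each shell, I will regress the spherical mean and the anisotropy on all four numbers in one model. The mean deserves attention, because spreading fibres cannot alter a signal averaged over directions, while trading compartments alters it a little. That little shift could be borrowed from myelin density or from Nissl dispersion, so I want both stains in the fit.

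Third, I will match the myelin dispersion slopes to the candidate predictions. I must not fall back on Nissl dispersion where myelin is faint, since in the macaque it maps to the compartment trade even when adjusted.

Fourth, I will plot my slopes against the winner. The probabilities add to one however bad the candidates are, so a visible mismatch gets written up as unexplained.

Fifth, I will fit myelin dispersion alone on identical voxels. A new winner, or slopes differing beyond their uncertainty, tells me there is shared variance, though not which metric is behind it. I will then adopt the joint answer if its pattern fits. Agreement would leave room for unstained features or poor stain measurements biasing both, so in that case I will keep the answer provisionally and count any remaining mean shift as something besides dispersion.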